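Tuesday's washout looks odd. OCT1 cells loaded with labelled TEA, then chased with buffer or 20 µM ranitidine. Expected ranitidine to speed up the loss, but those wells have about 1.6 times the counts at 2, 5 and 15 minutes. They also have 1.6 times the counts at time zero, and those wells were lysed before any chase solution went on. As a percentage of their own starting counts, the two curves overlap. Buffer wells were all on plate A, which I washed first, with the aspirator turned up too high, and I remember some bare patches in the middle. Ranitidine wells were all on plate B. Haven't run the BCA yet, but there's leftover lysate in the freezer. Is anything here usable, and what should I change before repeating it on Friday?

The 1.6-fold gap is almost certainly cell loss from plate A, since it was there before ranitidine went on. The normalised curves are usable as a pilot showing no obvious acceleration, but treatment is confounded with plate. Run the BCA: about 1.6 times more protein on B would confirm it. If protein matches, suspect unequal loading or washing.

For Friday:

- Put both treatments and time-zero wells on every plate, and normalise each well to protein.
- Aspirate gently at the wall, using poly-D-lysine-coated plates.
- Test 20, 200 and 1,000 µM ranitidine, since 20 µM is probably well below saturation.
- Add 30 and 60 second points to catch early exchange.
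- Include 2 mM unlabelled TEA as a positive control. If only TEA speeds the loss, ranitidine may simply exchange poorly.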